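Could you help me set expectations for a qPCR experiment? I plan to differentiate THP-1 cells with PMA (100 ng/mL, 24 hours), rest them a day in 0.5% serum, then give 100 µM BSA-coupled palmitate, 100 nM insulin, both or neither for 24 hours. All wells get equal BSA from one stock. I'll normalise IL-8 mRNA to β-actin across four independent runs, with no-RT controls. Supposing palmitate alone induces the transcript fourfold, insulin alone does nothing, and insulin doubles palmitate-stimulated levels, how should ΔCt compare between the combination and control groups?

The signal begins with palmitate reaching the cells. Most remains bound to albumin, and the portion taken up can be oxidised, stored as triglyceride or converted into signalling lipids. These routes determine the strength of the response, but their effects are already included in the supposed fourfold induction.

Lipopolysaccharide could arrive with the palmitate–albumin preparation and induce IL-8 itself. Albumin is the likeliest source, however, and every well receives the same amount from one stock. Contamination would have to enter specifically with the palmitate or during coupling to mimic its effect. Shared endotoxin could still prime the cells, which would matter for a claim about mechanism, but it would not alter the Ct shift produced by a given fold change.

Next, IL-8 transcripts are made, translated and degraded, so harvesting captures the amount remaining at 24 hours. Secreted protein and any detached cells leave with the medium. Losses during extraction and reverse transcription should affect IL-8 and β-actin in similar proportions across groups and largely cancel, while the no-RT controls reveal genomic DNA carryover.

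The last concern is whether treatment changes β-actin itself. A twofold change would shift the answer by one cycle, and erasing the predicted difference would take an eightfold change. All wells share the same PMA differentiation, and this moderate palmitate dose is unlikely to move actin nearly that far. Similar actin Ct values at equal RNA input would support that assumption.

The combination should therefore contain 4 × 2 = 8 times the control level of IL-8 mRNA. With ΔCt defined as Ct(IL-8) minus Ct(β-actin), and amplification efficiencies near 100%, its ΔCt should be about three cycles lower than control, giving ΔΔCt ≈ −3. Palmitate alone should be two cycles lower, and insulin alone should match control.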